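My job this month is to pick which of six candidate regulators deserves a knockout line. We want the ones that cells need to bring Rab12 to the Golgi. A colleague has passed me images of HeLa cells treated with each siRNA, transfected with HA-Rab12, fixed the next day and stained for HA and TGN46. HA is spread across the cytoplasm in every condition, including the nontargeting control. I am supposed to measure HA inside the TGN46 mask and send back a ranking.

I should repeat the staining with a cold digitonin extraction ahead of fixation, and rank nothing until then. In these images, the mask would mostly capture crosslinked cytosolic Rab12 lying over the Golgi pool. My scores would follow expression level, and I could discard a real regulator. Retagging the other end would leave the same problem.

I'll wash live cells twice in ice-cold 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mM magnesium acetate, then keep them on ice for 5 minutes in that buffer plus 40 µg/mL digitonin so the cytosol escapes. A wash, 5 minutes in fivefold buffer and another normal wash follow. Fixing and staining come last.

Since this hasn't worked consistently across labs, I'll pilot it on control cells beside unextracted and untransfected coverslips. I want Golgi HA to emerge, TGN46 to stay intact and soluble GFP to wash out. Then I'll treat all the knockdowns identically. Even so, my shortlist will be provisional, because it reflects Rab12 that survives extraction and cannot give the bound fraction in live cells.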